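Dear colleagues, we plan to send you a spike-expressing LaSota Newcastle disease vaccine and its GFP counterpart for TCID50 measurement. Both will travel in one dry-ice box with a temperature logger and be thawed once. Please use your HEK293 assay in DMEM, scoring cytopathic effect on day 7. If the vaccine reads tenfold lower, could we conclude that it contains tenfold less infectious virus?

Thank you for the request. Unequal handling would be the usual concern, but the shared box and single thaw take care of that.

Our hesitation is that a well counts only if infection goes on to change the cells visibly. An assay that waits for a downstream consequence misses activity whenever that consequence fails to arrive. In fission yeast, a nuclease can cut efficiently near a dispensable chromosome end yet seem inactive in a killing test, because the cells rebuild the end and live.

Your vaccine could similarly infect wells that we would call negative. You might then reject a sound lot, or give too much of it to match the reporter. So that conclusion wouldn't follow.

On HEK293, the GFP vector reads adequately, whereas a spike vector can produce only isolated rounded cells. We can't supply a correction factor, because the gap depends on construct and medium, and DF-1 may show no effect at all. We propose triplicate plates of adherent Vero, seeded at 15,000 cells per well in glutamine-supplemented, serum-free VP-SFM. We would inoculate the next day with 1 µg/mL TPCK-trypsin, also given to mocks, and score aggregates or monolayer disruption on days 4 and 7. Please base your comparison on those titers.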